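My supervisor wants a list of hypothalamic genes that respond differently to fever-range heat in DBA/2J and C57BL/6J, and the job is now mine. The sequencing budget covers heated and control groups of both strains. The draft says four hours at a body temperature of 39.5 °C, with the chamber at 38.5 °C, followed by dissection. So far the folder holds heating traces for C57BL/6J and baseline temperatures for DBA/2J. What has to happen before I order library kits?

I must first work the chamber up from about 33.5 °C to whatever gives DBA/2J a body temperature of 39.5 °C. Strains can need settings some five degrees apart. If mine runs hot at 38.5 °C, I'll harm mice and get a list of heat stress genes that looks like a genetic difference. With strain and temperature confounded, no normalization will rescue it.

The baselines won't help, given that C58/J rests cool and still overshoots. DBA/2J may turn out to need the usual setting, but I have nothing that shows it.

So I'll chip three spare mice, wait three days, and watch them at five-minute intervals, stretching to twenty when stable. Each plateau below target earns another 0.5–1 °C. Anything approaching 40 °C means less heat, and 40.5 °C or distress means out and cooled, subject to our vet's agreement.

When all three traces stay within half a degree of target for four hours, I can collect tissue. Each sample's metadata will include its chamber setting and its temperature record.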